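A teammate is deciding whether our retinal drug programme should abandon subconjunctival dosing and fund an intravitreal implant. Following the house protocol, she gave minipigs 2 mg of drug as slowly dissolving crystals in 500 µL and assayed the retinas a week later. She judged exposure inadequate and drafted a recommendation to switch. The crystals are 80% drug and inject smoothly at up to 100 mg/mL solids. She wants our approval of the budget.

Hold the budget decision, because she has tested only a dilute depot. The same dose injected compactly can give severalfold higher retinal levels, perhaps because less is lost to conjunctival vessels, lymphatics or reflux. Dose divided by the product of loading and maximum solids gives 2,000 µg/(0.8 × 100 µg/µL) = 25 µL. Compare that with 500 µL, injecting posteriorly, varying only saline and verifying the delivered dose. The supporting evidence is slight, and large eyes may still fall short, so base the implant decision on measured exposure from the concentrated injection.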